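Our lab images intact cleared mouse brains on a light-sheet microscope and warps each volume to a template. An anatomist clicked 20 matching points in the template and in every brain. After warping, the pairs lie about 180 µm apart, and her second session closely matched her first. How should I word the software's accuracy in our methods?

Call that distance combined annotator and software error. Her share could be several times the software's, and repeat sessions cannot expose consistently misplaced clicks.

To separate them, deform the template with realistic saved warps and alter its contrast. Register it with unchanged settings, and have her mark the unregistered copy blind. Let G and T be the true and estimated mappings to the template, a the landmark, s its true simulated position, and h her click. Report annotator error |G(h) − a|, software error |T(s) − G(s)| and combined error |T(h) − a| beside your real distances. The simulated software error is optimistic because the anatomy matches perfectly.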